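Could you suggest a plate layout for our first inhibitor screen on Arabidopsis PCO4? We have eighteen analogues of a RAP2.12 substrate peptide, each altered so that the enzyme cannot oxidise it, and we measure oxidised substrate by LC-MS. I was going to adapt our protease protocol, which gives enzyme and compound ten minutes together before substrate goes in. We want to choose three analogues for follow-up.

Change the order of addition first. An unreactive mimic that reaches PCO4 ahead of substrate can raise its rate several-fold, so your protease protocol could make your best inhibitor look like an activator. Vehicle wells cannot correct this, because their enzyme never meets the mimic.

Prepare two double-strength mixes, one of enzyme with Fe(II) and ascorbate, and one of substrate with TCEP. For the primary screen, put each analogue in the substrate mix. In a separate block, put it in the enzyme mix. Give both blocks vehicle and unrelated-peptide controls. Hold the mixes for six minutes at 25 °C, combine equal volumes, and quench samples in formic acid over five minutes. Fit each well's linear range.

Within each block, calculate R = analogue rate / vehicle rate. Choose your three from primary-screen analogues whose R is below one by more than control scatter, and confirm them by dose-response in that same order. A higher R in the preincubated block suggests that the analogue primes the enzyme, while a lower one suggests slow inhibition.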